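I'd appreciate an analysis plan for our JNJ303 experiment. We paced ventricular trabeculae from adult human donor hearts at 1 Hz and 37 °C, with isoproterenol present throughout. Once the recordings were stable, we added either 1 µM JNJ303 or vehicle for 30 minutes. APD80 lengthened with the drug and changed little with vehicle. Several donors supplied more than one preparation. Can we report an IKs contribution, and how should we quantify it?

Yes, the usual interpretation is reasonable. JNJ303 becomes misleading when it is applied to a species whose channel it hardly blocks. In zebrafish, for example, it can prolong the action potential at concentrations far below its IC50 on Kv7.1/KCNE1, which points to another target. Your tissue is human, and 1 µM is well above the IC50 for the human channel. That mismatch is absent, so you can proceed with the data you have.

Average about ten steady beats at baseline and again at 30 minutes. For each trabecula, calculate the percentage change as 100 × (final APD80 − baseline APD80)/baseline APD80. Compare these changes between drug and vehicle, which accounts for drift and any fading of the isoproterenol response. Preparations from one heart are not independent, so average them within each donor and treatment, or include donor as a random effect.

Report the vehicle-corrected prolongation in both milliseconds and percent, with a confidence interval and the number of donors. If it is clearly above zero, describe it as evidence that IKs contributes to repolarization at this pacing rate under beta-adrenergic stimulation.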